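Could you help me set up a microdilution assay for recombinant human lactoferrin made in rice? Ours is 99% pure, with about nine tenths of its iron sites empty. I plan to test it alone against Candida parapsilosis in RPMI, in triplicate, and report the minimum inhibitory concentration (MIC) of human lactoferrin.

Add an independently sourced lactoferrin to those plates, ideally one known to inhibit yeasts. With bovine products, purity and empty sites can conceal an approximately eightfold potency gap that survives iron removal. That is not established for recombinant human protein, so check yours directly.

Should the MICs differ by more than your triplicates do, split each product into untreated, iron-stripped and iron-loaded portions, remeasure protein and iron, and retest together. Comparisons within products show iron's contribution, while the stripped pair shows the source's. If measurable MICs agree, proceed, reporting yours with its lot number.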